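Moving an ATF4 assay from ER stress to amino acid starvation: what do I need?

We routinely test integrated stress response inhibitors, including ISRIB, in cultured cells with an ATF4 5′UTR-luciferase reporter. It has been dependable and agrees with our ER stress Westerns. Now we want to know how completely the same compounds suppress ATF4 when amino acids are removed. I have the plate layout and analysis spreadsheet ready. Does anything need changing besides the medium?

Yes, bring back the Western for every new starvation condition. With cysteine and methionine removed, ISRIB can make the reporter look fully inhibited even though endogenous ATF4 has fallen only partway. Your ER stress validation would never reveal that.

Give unstressed and starved cells either vehicle or inhibitor, and collect protein and luminescence at the same moment. Carry along tunicamycin with and without inhibitor, since a full block there tells you that leftover ATF4 under starvation is not due to dead compound.

Make the spreadsheet show fold induction before any scaling. Starvation drives this reporter relatively weakly, and setting a small response to 100% hides how little range you have. Next, add separate blot and reporter columns for (S − I)/(S − U), using the starved (S), inhibitor-treated starved (I), and unstressed (U) signals. Treat either as unreliable when S − U is comparable to noise. Publish both, but rest any statement about ATF4 levels on the blot.

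This behavior is known only from limited HEK293T work, so your paired measurements must establish whether it applies to other cells, compounds or missing amino acids.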